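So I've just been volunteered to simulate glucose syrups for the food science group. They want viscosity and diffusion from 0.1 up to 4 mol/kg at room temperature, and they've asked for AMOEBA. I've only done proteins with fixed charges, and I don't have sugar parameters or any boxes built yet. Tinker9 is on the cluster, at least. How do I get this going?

Start with Poltype2 parameters for both glucopyranose anomers and AMOEBA water. Check that oxygen quadrupoles have the usual 0.7 scaling, and start there for this series. Full values suit glucose up to about 0.5 mol/kg, but their stronger hydrogen bonds worsen diffusion in syrups.

- Use Packmol to mix 2,220 waters with 4, 20, 40, 80 or 160 glucoses (0.1 to 4 mol/kg), about 36% alpha and 64% beta.
- Use 2 fs RESPA, PME with a 7 Å cutoff, 12 Å van der Waals and polar-eps 0.00001.
- Equilibrate for 5 to 10 ns in NPT at 298 K, then run five 20 ns NVT replicates with Bussi, since Langevin friction distorts transport.
- Get viscosity by Green-Kubo, first confirming your build can output stress every 10 fs, and diffusion from unwrapped displacements with the Yeh-Hummer correction.

Benchmark pure water and 4 mol/kg against measured density, viscosity and diffusion first, because the syrup converges slowest and exposes parameter errors. Warn the group that syrup diffusion may be two to three times too slow even at 0.7.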